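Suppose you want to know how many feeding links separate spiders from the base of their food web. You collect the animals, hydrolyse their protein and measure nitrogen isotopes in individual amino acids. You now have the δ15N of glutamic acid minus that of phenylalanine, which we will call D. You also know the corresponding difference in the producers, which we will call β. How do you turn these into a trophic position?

Ordinarily, you would divide D − β by 7.64 and add one. With spiders, you would lose about three quarters of a level, because their own link seems to be worth only 1.9‰. Dividing everything by 1.9 fails too, since the earlier links are full-sized. So take D − β, subtract 1.89, divide by 7.64, and add two: one for the producers and one for the spider. Reserve this for spiders, and remember that the small value has had little testing. Measure their prey too, and expect a separation of roughly one level.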